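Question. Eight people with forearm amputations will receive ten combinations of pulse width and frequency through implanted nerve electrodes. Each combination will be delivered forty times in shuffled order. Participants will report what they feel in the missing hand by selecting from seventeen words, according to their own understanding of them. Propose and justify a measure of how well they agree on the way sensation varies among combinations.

Model answer. Single reports are notoriously variable, but forty repeats should give reasonably stable proportions.

More important is that every respondent supplies their own mapping from experience to answer. Their records resemble maps drawn on different axes: coordinates can disagree even when the spacing of the points is the same.

In this experiment the words are the axes and the combinations are the points. Raising frequency might move one participant along "buzzing" and another equally far along "electric". Correlating word proportions would understate their agreement, suggesting that stimulation has no common effect. Subtracting baselines merely moves each map's origin, leaving the movements on different axes.

The measure should therefore be the correlation between people's own interstimulus distances. Build a combination-by-word table for each participant from trials that produced a sensation. Centre the columns without standardising, and keep enough principal components for 95% of that person's variance. Compute Euclidean distances between combinations, retaining the 45 unique values and discarding the diagonal zeros. Average Pearson's r over all 28 pairs of participants. Because those pairs share members, obtain the confidence interval by jackknifing, leaving out one person at a time.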